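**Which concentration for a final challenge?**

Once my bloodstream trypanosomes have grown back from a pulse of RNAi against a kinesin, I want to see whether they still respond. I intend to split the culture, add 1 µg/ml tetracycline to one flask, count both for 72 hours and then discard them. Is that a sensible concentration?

Yes. Minimal doses, such as a few hundred pg/ml doxycycline, are worth exploring when you will wash the cells and ask whether they recover, because residual drug could conceivably keep the knockdown going. Your flasks go straight from counting to disposal, so you need only full induction. A marginal dose would just make continued growth harder to interpret. If the treated flask arrests while its partner grows, you have good evidence against takeover by resistant mutants. Go ahead with 1 µg/ml tetracycline and leave it in throughout.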